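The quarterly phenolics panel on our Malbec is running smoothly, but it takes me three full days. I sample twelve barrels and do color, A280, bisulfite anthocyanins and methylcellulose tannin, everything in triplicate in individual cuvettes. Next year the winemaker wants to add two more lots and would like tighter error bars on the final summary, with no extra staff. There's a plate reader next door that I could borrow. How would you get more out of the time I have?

Borrow the plate reader, drop to duplicates, and spend the time saved on sampling more barrels for the measures that vary most. Barrels usually differ more than repeat readings do, so a third replicate barely tightens the error on a lot mean.

Check this first in your old data, measure by measure, by comparing the variance among barrel means with the replicate variance divided by three. If the barrel figure is much larger, even single readings with occasional duplicates will do. Going from twelve barrels to twenty-four narrows the standard error by about 30%. Calculate it from barrel means, and follow the same randomly chosen barrels each quarter to sharpen the trends.

Color and A280 often need only about four barrels, while tannin tends to need more. Anthocyanins calculated from acid color minus bisulfite-resistant color can need dozens after a year in new oak, because the small remainder magnifies changes in either reading. If yours scatter widely, try the pH-differential assay on the same samples before adding barrels. It may be tighter, though that isn't assured.

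I would set up the plates this way:

- Use UV-transparent plates for A280 and tannin, because ordinary polystyrene absorbs at 280 nm. Confirm that the reader reaches that wavelength.
- Clarify each wine once, array the samples in a deep-well block, and use a multichannel pipette. Start any acid incubations first.
- For tannin, mix 25 µL wine with 300 µL of 0.04% methylcellulose, wait three minutes, then add 200 µL saturated ammonium sulfate and 475 µL water. Run a control with water replacing the polymer. Stand ten minutes, centrifuge and read the supernatant. Keep triplicates here if anywhere, as it is often a noisy assay.
- Correct readings to a 1 cm path, and use a smaller volume for undiluted color if the Malbec reads off scale.
- Put blanks and a reference wine on every plate, plus epicatechin standards for tannin.

Run one quarter's twelve barrels both ways before switching, so that a method offset doesn't look like aging. Once practiced, I would budget about two days for three lots, including sampling.

If you have no plate centrifuge, spin the tannin assay in microtubes and transfer the supernatants. If time is still short, analyze several independent pools of three barrels per lot. That preserves an error estimate, although you lose sight of individual barrels.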